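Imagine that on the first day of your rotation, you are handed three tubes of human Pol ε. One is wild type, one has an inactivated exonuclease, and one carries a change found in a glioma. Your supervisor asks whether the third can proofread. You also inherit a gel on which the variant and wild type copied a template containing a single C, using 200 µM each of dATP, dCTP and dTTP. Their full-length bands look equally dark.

Most of you would measure those bands and call the variant normal. Yet the dead exonuclease would probably give you that same band. At C, wild-type Pol ε gets through about as often as an enzyme that cannot proofread. It mostly puts in A, which may evade correction, though the mechanism is unproven. Neither new flanking bases nor dropping to 80 µM is likely to rescue the comparison.

So change the base. Make four templates, each with one unique test base, and leave out its partner nucleotide. Judge proofreading from A, G and T. Keep C for spotting strong mutators like P286R.

Next, equalise your enzymes by their activity with all four dNTPs. For the test itself, use three at 200 µM each, because down at 5–35 µM your controls may become indistinguishable. Add several hundred times more primer-template than enzyme, so that a polymerase that falls off seldom finds a stalled product again.

Run at 37 °C, sampling once a minute for four minutes. Divide full-length signal by full-length plus stalled signal and multiply by 100, ignoring unused primer. Are products accumulating, with lots of primer left and a constant percentage? Then average. If the percentage climbs, suspect rebinding and cut the enzyme or the time.

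What if wild type reads through heavily? Before discarding it, check that it trims a mismatched primer without dNTPs, and try independent nucleotide and template batches. Then extend a biotinylated primer, pull it down on streptavidin, clear leftover single strands with exonuclease VII, melt away the template and sequence beside a four-nucleotide control. G opposite C suggests dGTP contamination or carried-over template. A supports misinsertion, although deaminated C would give it too.

Finally, few sequence contexts have been examined and other groups' findings vary, so try your controls on your own templates first. What you get is a ranking under forced conditions, which cannot tell you the glioma's mutation rate.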